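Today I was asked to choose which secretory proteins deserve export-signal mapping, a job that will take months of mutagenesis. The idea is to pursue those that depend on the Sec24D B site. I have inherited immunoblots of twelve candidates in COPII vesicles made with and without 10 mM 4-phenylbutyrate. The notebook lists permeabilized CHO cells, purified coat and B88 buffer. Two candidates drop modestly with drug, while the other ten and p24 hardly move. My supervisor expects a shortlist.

First I need to repeat the budding with chloride in place of acetate. B88 brings roughly fifteen times more acetate than drug, and both bind the arginines that grip export-signal carboxylates. If the controls were already partly blocked, real B-site clients could look unresponsive and I would discard them. The nearly flat p24 worries me, since I would expect it to fall by about half.

I'll use 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Acetate could sneak back with the membranes or coat, so the final wash, resuspension and protein stocks must change too. Controls get NaCl to match the drug's sodium.

I can't rescue the old numbers by calculation, because acetate's affinity isn't established. Running both anions at equal ionic strength, with and without drug, will show how much it mattered.

For the shortlist, I'll divide each treated/control ratio by the mean ratio for syntaxin 5, membrin, Erv46 and Rer1, provided those move together. Candidates that fall with both the drug and Sec24D L750W go forward.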